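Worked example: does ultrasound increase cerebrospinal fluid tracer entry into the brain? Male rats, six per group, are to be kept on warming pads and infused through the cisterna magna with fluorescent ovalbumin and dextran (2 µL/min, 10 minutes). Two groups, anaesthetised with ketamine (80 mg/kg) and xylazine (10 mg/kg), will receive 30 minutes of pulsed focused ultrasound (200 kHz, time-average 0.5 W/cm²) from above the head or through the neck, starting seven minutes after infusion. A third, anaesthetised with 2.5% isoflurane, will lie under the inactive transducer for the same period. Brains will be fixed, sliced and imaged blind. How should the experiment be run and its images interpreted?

Your 20 µL of tracer can travel from the cisterna magna into periarterial spaces, or leave towards the spine, nose and cervical lymphatics. Anaesthesia strongly affects that split. Ketamine/xylazine favours brain entry, whereas 2.5% isoflurane suppresses it and leaves more to drain away. The difference begins before sonication and could equal or exceed the ultrasound effect, so both treated groups would probably look brighter even with the transducer off.

Heart and breathing rates also influence transport, but variation under one weight-based regimen should be much smaller, and matching those rates would not make the two anaesthetics equivalent.

Fixation and slicing then remove free surface tracer and some non-fixable dextran. The images show only what remains, although identical processing should keep these losses comparable.

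Give your shams the same ketamine/xylazine regimen, including top-ups, and match positioning, coupling and time to fixation, ideally for each ultrasound route. Monitor vital signs, use fixable dextran and compare matched sections at fixed thresholds. Greater tracer area than in those shams would support ultrasound-enhanced entry. As planned, you can compare the two routes, but you cannot attribute an increase over the isoflurane group to ultrasound.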